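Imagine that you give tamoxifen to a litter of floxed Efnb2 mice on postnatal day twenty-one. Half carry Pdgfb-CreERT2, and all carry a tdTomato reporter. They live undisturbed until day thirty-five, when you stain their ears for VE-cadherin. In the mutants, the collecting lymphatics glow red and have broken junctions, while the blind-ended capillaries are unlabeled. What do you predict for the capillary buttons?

The pattern you stain reflects both a capillary's genes and the health of its collector. So expect disorganized buttons, although the reporter alone would predict normal ones. Two weeks can suffice, without any further insult.

Trace each capillary to its collector, then compare button length, spacing and orientation with those in treated Cre-negative littermates. Measure carefully, because the evidence is images, and poor flow is only a suspected cause. Notice also what follows: finding this defect after deleting the gene in all lymphatics cannot prove that capillaries need it themselves.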